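A bone spectroscopist might assume that everything under a Raman phosphate band comes from mineral. However, the organic matrix adds a shoulder there, so integrating the region overstates mineral, especially where there is little of it.

A neuroscientist might likewise credit calcium for brightening seen through a running mouse's skull. But blood absorbs light, and the image can brighten without any calcium change, possibly as vessels narrow. Both readings include the target's surroundings.

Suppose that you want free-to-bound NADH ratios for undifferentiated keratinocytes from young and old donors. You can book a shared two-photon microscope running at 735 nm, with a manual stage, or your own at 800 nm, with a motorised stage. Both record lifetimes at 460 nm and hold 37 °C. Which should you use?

Match the parts first.

| Target | Intruder | False reading |
|---|---|---|
| Phosphate | Matrix | Extra mineral |
| Calcium | Blood | Extra activity |
| Bound NADH | Keratin, at about 1.5 ns | Extra binding |

A difference in keratin could therefore be mistaken for metabolic ageing.

Unlike bone's shoulder, keratin cannot reliably be fitted out. It shares NADH's emission band and location, and two exponentials fit well with it included. Its interference is known to jump from about 780 nm, so book the 735 nm instrument. Arrange a 725–810 nm sweep with fibroblasts for comparison, watching for a rise toward 1.5 ns in keratinocytes only. Blot both age groups for keratin, and present the ratios as apparent.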